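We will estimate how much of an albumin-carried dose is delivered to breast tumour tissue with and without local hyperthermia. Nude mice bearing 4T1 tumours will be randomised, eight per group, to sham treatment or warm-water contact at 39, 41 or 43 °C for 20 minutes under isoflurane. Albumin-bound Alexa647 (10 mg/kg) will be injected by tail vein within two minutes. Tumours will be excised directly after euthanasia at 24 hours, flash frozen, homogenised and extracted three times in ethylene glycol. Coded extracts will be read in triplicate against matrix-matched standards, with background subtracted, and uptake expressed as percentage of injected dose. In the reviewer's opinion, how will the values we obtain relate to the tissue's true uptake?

Your extraction resembles the classic Evans blue assay, which relies on a solvent releasing a small, noncovalently bound dye from albumin. Alexa647 is normally attached covalently, so it cannot be released that way, and any albumin left in the pellet takes its label with it. That would cause serious losses with a precipitant such as acetone or acetonitrile. Ethylene glycol, however, is very polar and comparatively gentle on proteins, and albumin should largely stay soluble in a mixture of glycol and tissue water. The dye and the labelled fragments formed by 24 hours are also very hydrophilic. With homogenisation and three extractions, I would expect only modest losses.

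Because you do not perfuse, dye still in the tumour's vessels will also count as uptake. That could dominate minutes after injection, but by 24 hours much of the albumin has left the circulation and the tumour has had a day to accumulate it. As rough estimates, 0.02 to 0.04 mL of blood per gram at 5% of the dose per mL contributes 0.1 to 0.2% of the dose per gram, against tumour uptake of several percent per gram. Blood would need to contribute several times more to alter the interpretation, and the acute vasodilation from warming will have long subsided.

I would expect your values to be a reasonable approximation of the true uptake retained at 24 hours, and a fair basis for comparing temperatures, with a small addition from blood and a small loss in extraction. Spiking the conjugate into blank homogenate before extraction will let your matrix-matched standards account for recovery too. The result represents delivered label, including that from albumin already degraded in the tumour.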